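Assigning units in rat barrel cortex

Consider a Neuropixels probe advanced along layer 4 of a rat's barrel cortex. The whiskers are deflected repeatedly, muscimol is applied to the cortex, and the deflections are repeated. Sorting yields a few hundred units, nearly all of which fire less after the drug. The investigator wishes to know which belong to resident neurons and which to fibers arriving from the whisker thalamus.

A large fall in rate does not establish cortical origin. In mouse visual cortex, thalamic axons can lose about four fifths of their firing under cortical muscimol, so demanding an unchanged rate discards real afferents. Their distinguishing feature is continued activity where local cells have almost stopped.

Retain small and multipeaked clusters, and average each unit's raw spikes across all channels. An axonal candidate shows a brief spike, then a second peak exceeding 1 ms and covering more than 10 Neuropixels 1.0 channels.

Next, for stable waveforms in well-silenced tissue, divide the post-drug rate by the baseline rate. Values near 0.2 suggest axons, and values near 0.02 suggest local cells. No cutoff is validated, so the proper reference is each unit's neighbors.

Units with both signs are putative afferents, confirmed if their firing disappears when the ventral posteromedial nucleus is silenced. Units with conflicting signs remain unclassified.

Findings differ among laboratories and may not transfer to rats. Check by measuring how much firing your own confirmed axons retained under muscimol.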